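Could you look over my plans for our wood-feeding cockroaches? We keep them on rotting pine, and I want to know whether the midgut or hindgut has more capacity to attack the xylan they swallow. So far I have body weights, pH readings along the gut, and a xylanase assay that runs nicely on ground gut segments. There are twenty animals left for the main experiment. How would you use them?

Separate each region's contents from its wall before you grind anything. Midgut tissue enzymes probably cannot reach pine enclosed by the peritrophic membrane. If they make up most of that region's activity, ground segments could put the midgut first even when more enzyme surrounds the wood in the hindgut.

1. Put each segment in about 100 µL of cold buffer at its luminal pH. Slit it, including any peritrophic membrane, and rinse without scraping.
2. Collect the fluid and every particle in one tube and the wall in another. Disrupt both, then spin at 20,000 × g for 10 minutes at 4°C, keeping the supernatants.
3. Wash the pellets with protease inhibitor solution, extract with mild detergent for 10 minutes on ice, and clarify. Particles can hold about half a compartment's luminal activity.
4. Assay at regional pH against matching blanks. Scale to full extract volume, add both extracts, and divide by body mass.

Compare luminal totals within animals, summing the hindgut compartments, and report walls separately. Evidence across species is sparse, so check each region's luminal share. If the shares are similar, whole segments will rank the regions adequately.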